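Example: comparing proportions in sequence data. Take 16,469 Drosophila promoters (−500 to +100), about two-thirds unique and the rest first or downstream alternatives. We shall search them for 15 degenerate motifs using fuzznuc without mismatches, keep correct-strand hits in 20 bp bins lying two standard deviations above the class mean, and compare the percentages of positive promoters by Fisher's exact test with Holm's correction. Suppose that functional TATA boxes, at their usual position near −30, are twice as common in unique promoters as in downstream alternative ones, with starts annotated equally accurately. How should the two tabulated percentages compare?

My first thought is that a sequence match isn't necessarily a functional TATA box. Drosophila promoters are AT-rich, so chance matches will add to both classes and pull the ratio towards one. How far? Taking TATAWAAR as an example at 60% AT, I get roughly one match per 4,500 positions on one strand. Across all 600 bp, that would make about 12% of promoters positive by chance, which would be serious. But only hits in enriched bins are kept, and one or two 20 bp bins contribute roughly 0.5–1%, or a few percent for a looser motif.

If the true frequencies were, say, 16% and 8%, a 1% background would give about 17% and 9%, and even 3% would leave a ratio near 1.7. Background would have to equal the lower true frequency to bring it down to about 1.5. Forbidding mismatches will miss some real boxes, but I see no reason for it to miss a very different fraction in each class.

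Next I wonder whether a separate threshold for each class could keep the peak in one and discard it in the other. There are about 11,000 unique promoters and perhaps 3,000 downstream ones. Even if only 4% of the latter have a detectable box, that puts around 120 hits near −30, against a background of a few tens at most per bin. A peak concentrated in one or two of 30 bins should clear two standard deviations comfortably. With equally accurate starts, its width should also be similar in both classes.

So I expect the tabulated TATA percentage for unique promoters to be about twice that for downstream alternative promoters, probably a little under twofold because of chance matches. With these numbers, the difference should easily survive Holm's correction.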